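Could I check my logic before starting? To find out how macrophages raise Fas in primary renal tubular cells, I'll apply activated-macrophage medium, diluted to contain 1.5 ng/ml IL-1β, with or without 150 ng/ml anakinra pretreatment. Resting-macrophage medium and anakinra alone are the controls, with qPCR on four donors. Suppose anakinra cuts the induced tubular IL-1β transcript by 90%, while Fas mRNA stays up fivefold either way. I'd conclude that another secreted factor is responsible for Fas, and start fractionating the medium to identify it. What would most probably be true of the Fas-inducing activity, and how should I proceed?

My first concern is how complete this blockade is. The two proteins are both about 17 kDa, so I have roughly 90 pM IL-1β against 9 nM anakinra. If the antagonist binds with an affinity of a few hundred picomolar, it shifts the dose response some thirty to fiftyfold. The cells would then behave as though they saw 30 to 50 pg/ml IL-1β. That can be a substantial stimulus, because IL-1 signals with very few receptors occupied.

Does the 90% fall in IL-1β transcript reassure me? It rules out inactive anakinra, but a hundredfold induction would still be about tenfold after treatment. Different genes can also saturate at different doses. A modest fivefold Fas response could remain on its plateau while a more demanding transcript collapses. Four donors would reproduce that pattern faithfully, and neither control would expose it.

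TNF is a credible alternative, as is interferon gamma if it was used for activation and carried over. However, either could coexist with enough residual IL-1 signaling to induce Fas, and this experiment cannot separate those possibilities. Fractionation could take months and lead straight back to a 17 kDa cytokine already known to be there.

My working expectation, held with only modest confidence, is that the activity is still IL-1β, possibly overlapping with TNF. I am much surer that the proposed result would not exclude it.

I would postpone fractionation and first titrate recombinant IL-1β in resting medium from about 1 pg/ml to 1.5 ng/ml, with and without the same anakinra dose, reading both transcripts. Alongside that, I would immunodeplete IL-1β from the activated medium and test it with anakinra raised to about 10 μg/ml. If Fas falls, IL-1 was responsible, and only if it persists would I start fractionating.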